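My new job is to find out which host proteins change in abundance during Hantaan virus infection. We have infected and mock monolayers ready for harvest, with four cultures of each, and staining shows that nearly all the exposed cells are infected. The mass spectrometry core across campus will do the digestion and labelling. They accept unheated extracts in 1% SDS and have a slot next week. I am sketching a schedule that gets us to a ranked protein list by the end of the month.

The schedule depends on those extracts being noninfectious, and I should assume they would still contain live virus. SDS knocks down free hantavirus yet can fail on infected cells without heat. I will ask whether the core can clean up 0.5% NP-40, since 30 minutes in that weaker detergent is more promising, though hardly proven.

Next week's slot has to go. First I need to lyse our densest infected cultures, filter out the detergent, give survivors at least 7–9 days on fresh cells, and immunostain a plaque assay of the medium. Shipping waits for uniformly negative replicates, positive recovery controls and our biosafety officer's agreement.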